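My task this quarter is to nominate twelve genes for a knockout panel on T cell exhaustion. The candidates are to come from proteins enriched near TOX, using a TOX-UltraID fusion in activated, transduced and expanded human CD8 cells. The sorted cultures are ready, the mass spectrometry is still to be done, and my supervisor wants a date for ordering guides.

Ordinarily I would pulse with 50 µM biotin for 10 minutes, but these primary cells may show no labeling that way, and I would be ordering guides against bead contaminants. I'll begin with 500 µM for 16 hours, leaving them in normal biotin-containing medium to avoid deprivation stress. Those numbers are provisional, so I'll also blot a lower dose and a 2-hour incubation. The order waits until labeling clearly exceeds the no-added-biotin lane, differs from an inert control fusion, and yields candidates that recur in a second screen.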